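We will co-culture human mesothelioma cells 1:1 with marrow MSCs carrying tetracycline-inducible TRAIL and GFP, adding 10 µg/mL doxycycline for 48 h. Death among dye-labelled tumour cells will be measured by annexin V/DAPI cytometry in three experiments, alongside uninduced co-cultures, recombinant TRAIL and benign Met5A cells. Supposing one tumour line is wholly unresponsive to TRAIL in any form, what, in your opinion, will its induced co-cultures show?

Doxycycline at 10 µg/mL is a fairly high inducing dose, and the uninduced co-cultures lack it, so any direct toxicity would be credited to TRAIL. At this concentration it can impair mitochondrial translation and slow growth, but substantial killing within 48 hours generally takes several times more. Modest slowing would barely change the annexin V/DAPI-positive fraction, and gating on the tumour dye excludes dying MSCs.

I therefore expect the resistant line's induced co-cultures to show background death, about the same as its uninduced co-cultures, with no response to recombinant TRAIL either. The MSCs should still turn on GFP, and any sensitive lines should die well above their own baselines.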